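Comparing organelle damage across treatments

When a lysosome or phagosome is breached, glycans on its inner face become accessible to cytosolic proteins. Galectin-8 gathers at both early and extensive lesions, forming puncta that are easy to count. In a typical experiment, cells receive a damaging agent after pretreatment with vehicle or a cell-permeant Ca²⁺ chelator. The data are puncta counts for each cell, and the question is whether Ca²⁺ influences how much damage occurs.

A damage marker must remain functional under the treatment being tested. Galectin-8 may not, because its recruitment can require a brief, local escape of Ca²⁺. The fast chelator BAPTA-AM can therefore extinguish labelling without preserving the membrane. Galectin-3 continues to accumulate and should be the primary marker.

Apply vehicle, BAPTA-AM or equimolar EGTA-AM, which acts more slowly, to injured and uninjured cultures. Select an injury giving a clear but submaximal galectin-3 response in vehicle. Image both galectins with an organelle marker, and segment each independently. With D defined as galectin-3-positive compartments per cell, compare ΔD = mean D(injured) − mean D(uninjured) across treatments, paired by experiment. Substitute the positive fraction when organelle numbers vary.

Score galectin-8 separately. Its loss from galectin-3-positive compartments suggests impaired recruitment. Release of preloaded dextran should be measured when both markers decline or when small lesions matter, since galectin-3 favours extensive damage.

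Outside immunostained macrophage phagosomes, this dependence remains uncertain. Galectin-8 is still useful wherever co-staining shows that the treatment spares its recruitment.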